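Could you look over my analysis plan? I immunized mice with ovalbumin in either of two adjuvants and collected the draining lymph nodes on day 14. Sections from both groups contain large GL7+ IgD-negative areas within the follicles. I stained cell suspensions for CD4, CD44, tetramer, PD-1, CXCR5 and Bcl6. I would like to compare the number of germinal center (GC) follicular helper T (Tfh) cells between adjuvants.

The usual approach counts PD-1^hi CXCR5^hi Bcl6+ cells as GC-Tfh, which can mislead before GCs form, when cells with only intermediate Bcl6 occupy that gate. Your sections show well-developed GCs in both groups, so go ahead as usual.

Gate tetramer+ CD44^hi CD4+ cells, apply one PD-1^hi CXCR5^hi boundary throughout, and convert frequencies to cells per node. Compare adjuvants with each mouse as a replicate. Labs report mixed Bcl6 patterns, so confirm in your existing stain that this gate is brighter for Bcl6 than the PD-1/CXCR5-intermediate cells.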